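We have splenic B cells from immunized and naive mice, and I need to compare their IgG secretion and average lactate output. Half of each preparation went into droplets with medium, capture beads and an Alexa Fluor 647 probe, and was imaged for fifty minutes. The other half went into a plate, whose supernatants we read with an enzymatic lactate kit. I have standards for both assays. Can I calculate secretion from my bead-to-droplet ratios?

Yes, convert each ratio to IgG concentration using your standards, multiply by droplet volume, and fit the slope against time within the calibrated range. Destruction of this dye becomes a concern when live B cells share droplets with the lactate reagents. Your kit touched only plate supernatants, so that interaction cannot occur and no extra qualification is needed. Call secretors against empty droplets as usual, then compare frequencies and rates with each mouse as a replicate. Report lactate separately as a population average, normalized to cell number and incubation time.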